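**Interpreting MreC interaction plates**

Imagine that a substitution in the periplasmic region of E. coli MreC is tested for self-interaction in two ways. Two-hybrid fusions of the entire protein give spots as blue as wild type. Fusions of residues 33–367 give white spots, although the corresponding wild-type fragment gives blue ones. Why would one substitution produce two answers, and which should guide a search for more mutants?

This disagreement is an established property of some MreC mutants, while others remain positive in both constructs. A search confined to the entire protein consequently misses candidates.

Its cause is unresolved. Native binding partners, or the high local concentration of proteins held in a membrane, might conceal a weakened contact, but neither proposal has been tested. Alternatively, the mutant fragment might misfold or be degraded in the cytoplasm. Comparing the spots cannot distinguish these possibilities.

Two further assays help to assess a candidate. Immunoblotting reveals degradation, although it says nothing about folding. Crosslinking examines the whole protein in its membrane. The substitution is placed in cysteine-free MreC bearing L108C, checked for retention of its phenotype, and tested with bismaleimidoethane. A smaller dimer fraction than that of the L108C parent indicates either dissociation or a change in conformation.

To search for more mutants, use the 33–367 fragment without a signal peptide, with each substitution in both the T18 and T25 fusions. Take every negative forward to immunoblotting and full-length crosslinking.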